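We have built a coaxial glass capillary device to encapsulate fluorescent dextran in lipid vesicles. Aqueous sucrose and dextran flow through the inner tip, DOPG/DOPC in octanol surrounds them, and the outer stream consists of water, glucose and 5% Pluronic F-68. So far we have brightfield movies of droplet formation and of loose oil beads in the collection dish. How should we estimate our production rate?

Loose oil appears whether a vesicle survives or bursts, so counting beads can overstate production. Your F-68 is poloxamer 188, which at 5% without glycerol can break membranes during octanol separation. Experience across labs runs inexplicably from negligible survival to dependable success.

Label the membranes, collect a short, timed sample and count those retaining dextran. If they have ruptured, try 0.1% w/v. If separation then stalls in salt-free medium, options from one setup are confined flow around 1 mm/s, extra lipid or negative charge, or spinning for one minute at 2,000 × g. Verify each with your capillaries.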